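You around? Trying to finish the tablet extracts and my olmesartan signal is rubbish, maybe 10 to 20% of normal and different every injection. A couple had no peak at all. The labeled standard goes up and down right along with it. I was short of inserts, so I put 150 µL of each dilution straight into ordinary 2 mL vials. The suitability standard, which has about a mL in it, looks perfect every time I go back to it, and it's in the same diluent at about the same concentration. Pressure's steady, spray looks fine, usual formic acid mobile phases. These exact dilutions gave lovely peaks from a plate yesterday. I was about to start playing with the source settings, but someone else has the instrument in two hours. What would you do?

Leave the source alone. My bet is that the needle is barely reaching the liquid and is drawing mostly air. In an ordinary 2 mL vial, 150 µL is only about 2 mm deep, around where many needles stop. That explains why the labeled standard follows the analyte while the fuller suitability vial is always perfect.

1. Put the dilutions back in a plate like yesterday's, or borrow inserts or tapered vials. Tap or spin out any bubbles, and select the right tray type and positions in the sequence.

2. Purge the autosampler syringe, since it has probably been drawing air, then inject one of the worst samples two or three times. Normal, repeatable areas confirm it.

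3. Rerun all the affected samples with bracketing standards. Don't keep the earlier results even if the ratios look sensible, and note the reason for reinjection.

If you have no plate or inserts, remake the dilutions from the extracts at about 1 mL each, with the same internal standard concentration. If you're short of extract too, add 450 µL of diluent to each vial. The ratio is preserved, so that works provided a quarter of the normal signal is still comfortably measurable.

You could lower the needle, but I wouldn't today, because there is very little margin at that depth and hitting the glass could cost you the slot.

If a transferred sample still looks bad, put the good suitability vial in one of the failing tray positions and inject it using the samples' sequence line. Failure points to the position or a different injection method. If it passes, try the suitability vial's cap type or pre-slit septa on the samples, then a fresh dilution.

Give the check about fifteen minutes, and transfer the rest while it runs. If everything won't fit into two hours, run a complete bracketed set of the most urgent samples and refrigerate the rest, tightly capped. If you're measuring the medoxomil ester, dilute those afresh next time, as it hydrolyzes in aqueous solution.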